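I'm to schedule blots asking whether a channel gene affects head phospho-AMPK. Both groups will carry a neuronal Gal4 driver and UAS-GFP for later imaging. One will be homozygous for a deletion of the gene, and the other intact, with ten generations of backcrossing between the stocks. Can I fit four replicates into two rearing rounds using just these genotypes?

Genetic background is the obvious worry, but the backcrossing addresses it.

What catches my eye is a perturbation compared with its absence, which can disguise a reagent's side effects as specificity. Mast cells stick to antibodies of any kind, and a cytometry control without antibodies misses that. Similarly, any driven neuronal hairpin may raise head phospho-AMPK, by around two- to threefold, which is why knockdowns need non-targeting hairpins beside them.

But that takes an expressed hairpin. My gene is removed by deletion, and the driver makes only GFP protein, in both groups. Experiments without RNAi don't need that control.

Two genotypes will do. I'll rear two independent bottles of each per round, collect age-matched males together, and put both genotypes on every gel, treating round as a block.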